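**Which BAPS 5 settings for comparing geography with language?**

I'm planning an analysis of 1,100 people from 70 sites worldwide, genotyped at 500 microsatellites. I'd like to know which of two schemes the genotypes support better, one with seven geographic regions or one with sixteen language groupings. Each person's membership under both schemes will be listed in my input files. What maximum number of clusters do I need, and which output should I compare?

**Best answer**

You don't need to raise the maximum. BAPS 5 does miss clusters in large, worldwide human microsatellite data when it searches for a partition of individuals under a modest ceiling. That is when you would cluster sites first to get a score to beat. Your files already specify both partitions completely, so no search takes place. Evaluate the two with the same individuals, loci and model, give them equal prior weight, and prefer the scheme with the higher log marginal likelihood.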